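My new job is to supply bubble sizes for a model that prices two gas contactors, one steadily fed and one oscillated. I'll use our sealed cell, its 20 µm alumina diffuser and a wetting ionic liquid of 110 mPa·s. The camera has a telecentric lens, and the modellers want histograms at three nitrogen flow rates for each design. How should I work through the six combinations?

Bubbles nearer the camera would ordinarily look bigger, but the telecentric lens removes that concern. The awkward part is that one object must stand in for two machines with different histories. If running as one alters it, it no longer represents the other.

The real steady contactor will never be pulsed. Were I to do both modes at each flow before moving on, two of my three steady histograms would come from pulsed alumina. They'd be shifted toward small sizes, so the model would credit the steady design with too much surface area and price too small a vessel.

Under these conditions oscillation takes about 25–45% off subsequent steady diameters, probably by leaving the pores wetted and narrower. It can persist for half an hour, perhaps until drying, so even a flat reading wouldn't prove recovery.

I'll therefore mount the diffuser clean and dry and do all three steady flows first, letting each stabilize, then revisit the first to assess drift. Any oscillator tuning happens with the cell shut off. Once I've checked that the steady images are usable, I'll run the three oscillatory conditions at matching mean outlet flows.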